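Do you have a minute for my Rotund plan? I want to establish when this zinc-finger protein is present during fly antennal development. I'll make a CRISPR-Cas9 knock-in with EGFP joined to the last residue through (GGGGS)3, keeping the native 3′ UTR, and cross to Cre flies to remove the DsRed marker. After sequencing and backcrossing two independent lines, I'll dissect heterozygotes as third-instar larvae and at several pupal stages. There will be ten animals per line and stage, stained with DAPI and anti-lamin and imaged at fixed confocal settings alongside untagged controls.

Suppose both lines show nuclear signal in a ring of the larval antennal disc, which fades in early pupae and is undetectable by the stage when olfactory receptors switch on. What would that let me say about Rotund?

Your microscope will report mature EGFP plus anything else that emits green light. If the fusion were absent, you would see the same background as in untagged animals, and autofluorescence is very unlikely to form a ring of lamin-bounded nuclei only in the two tagged lines. Removing DsRed also eliminates marker bleed-through. The locus's Roughened eye isoform shares the C terminus, but it is associated with the eye field, so an antennal ring is reasonably assigned to Rotund.

The disappearance deserves a little more thought, because developing cuticle adds autofluorescence and impedes staining. Direct EGFP fluorescence needs no antibody penetration, however, and your stage-matched controls show the background. If DAPI and lamin remain crisp at the same depth, optical losses are unlikely to hide anything close to the larval signal, although a small residue could be missed.

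The tag could also alter Rotund's folding or interactions. For your question, it would have to change where the protein accumulates or shift its lifetime by many hours. A flexible linker, native regulatory sequences and an untagged allele supporting development make that unlikely, and even somewhat impaired DNA binding needn't change the timing. Both lines carry the same fusion, so their agreement doesn't prove that it functions normally, but you aren't measuring function. EGFP maturation, roughly an hour, is also short relative to these stages.

You could say that Rotund, as reported by an endogenous fusion, is nuclear in a ring of the third-instar antennal disc, declines in early pupae and is below detection by the onset of olfactory receptor expression. That supports an early role, such as patterning precursors, and argues against Rotund directly switching on or maintaining receptor transcription at that stage. It leaves open when expression first begins and whether earlier Rotund binding has lasting effects on those genes.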